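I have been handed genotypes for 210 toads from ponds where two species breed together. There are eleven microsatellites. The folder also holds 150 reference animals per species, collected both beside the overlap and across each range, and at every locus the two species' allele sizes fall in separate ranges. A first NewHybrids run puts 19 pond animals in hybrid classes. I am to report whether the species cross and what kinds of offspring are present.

The allele sizes do not overlap at any locus, in large reference samples from near and far. That makes this panel demonstrably diagnostic.

A small minority of hybrids from eleven microsatellites would otherwise make me question whether there were any. Repeated mutation can produce the same allele length in two species, and with few loci a pure animal can carry enough shared lengths to look mixed. But that requires shared lengths, and these references show none. A toad with both species' alleles at several loci has mixed ancestry, so I can do the ordinary analysis.

1. I will check the traces and missing data, and confirm that pond and reference samples were sized with the same bins.
2. I will run NewHybrids with the two parental classes, F1, F2 and both backcrosses, marking the references as known parentals.
3. I will use several independent chains, discard the burn-in, and check that they converge on the same answer.
4. I will assign a class where its posterior probability reaches 0.9. Animals whose support is divided among hybrid classes will be listed as hybrids of uncertain class.
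5. I will read the assignments against the genotypes. An F1 should have one allele from each species at every locus. A first backcross should have that combination at about half its loci, with only the recurrent parent's alleles elsewhere. An F2 can have two alleles from one species at one locus and two from the other at the next.
6. I will tabulate the classes by pond and give the hybrid proportion with a confidence interval.

Eleven loci can miss later backcrosses, and I will say so. Provided the routine checks pass, I will report that these toads cross. That conclusion does not need to wait for SNP genotyping.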